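An enzymologist would naturally assume that DNA damage which survives excess repair enzyme is resistant to it. Yet APE1, which barely cuts peptide-bearing lesions in its standard buffer, cuts them slowly with less magnesium and slight acidity. Nobody knows why.

Gene-finding programs are trained on genes with some flanking DNA. The customary long flank can handicap SNAP while hardly affecting GlimmerHMM, also for unknown reasons. In both cases, one setting suits the contestants unequally.

**Exercise.**

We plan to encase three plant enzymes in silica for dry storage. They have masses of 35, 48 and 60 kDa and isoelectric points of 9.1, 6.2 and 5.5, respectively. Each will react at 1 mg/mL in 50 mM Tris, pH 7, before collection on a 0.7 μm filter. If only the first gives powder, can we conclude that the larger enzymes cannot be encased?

**Solution.** Unlike candidates face one recipe, so any that need different conditions will be underrated. Tris corresponds to the assay buffer or the flank, and the two more acidic enzymes to the overlooked lesion or SNAP. This buffer suits basic proteins, probably because they attract negatively charged silica. We could be blaming size for a poor choice of buffer.

Acidic or near-neutral proteins can give essentially no filterable powder in Tris, even with a basic domain attached. Using 50 mM glycine at pH 7.4 can give nearly complete capture, although the evidence is narrow and these enzymes need their own test. Run 1 mL reactions in glycine, Tris, and Tris with 20 mM calcium chloride. After an hour, centrifuge, wash, and subtract the protein in both liquids from the input. Choose by that figure, since additives such as magnesium can increase precipitate while leaving most protein behind.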